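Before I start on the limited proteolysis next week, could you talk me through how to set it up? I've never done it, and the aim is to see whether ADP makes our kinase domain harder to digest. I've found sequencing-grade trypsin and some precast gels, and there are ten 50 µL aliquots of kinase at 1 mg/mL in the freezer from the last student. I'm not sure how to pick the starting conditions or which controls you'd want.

Start with a trypsin titration on one aliquot, then compare time courses with and without ADP. First, find out what the kinase was stored in, since leftover nucleotide or protease inhibitors could mask the effect. If you can't, desalt it into 25 mM HEPES pH 7.5, 150 mM NaCl and 5 mM MgCl2. Run some undigested to check that it's intact.

For the pilot, use kinase at 0.3 mg/mL with trypsin at 1:1000, 1:300, 1:100 and 1:30 by weight, at 25 °C. Take 10 µL samples at 5 and 30 minutes, giving 3 µg per lane for Coomassie. Stop each in hot SDS sample buffer and heat immediately at 95 °C for five minutes, because trypsin keeps cutting as the kinase unfolds. Choose the ratio that removes most of the full-length band by 30 minutes.

Next, preincubate for 15 minutes with 1 mM neutralised ADP or buffer, keeping magnesium in both, and sample at 0, 2, 5, 10, 20 and 40 minutes. Include kinase without trypsin, trypsin alone, and casein digested with and without ADP to show that trypsin itself is unaffected. Run both series on one gel and repeat three times.

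Protection appears as slower loss of the full-length band or a persistent fragment. If nothing differs, try chymotrypsin or a thermal shift assay.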